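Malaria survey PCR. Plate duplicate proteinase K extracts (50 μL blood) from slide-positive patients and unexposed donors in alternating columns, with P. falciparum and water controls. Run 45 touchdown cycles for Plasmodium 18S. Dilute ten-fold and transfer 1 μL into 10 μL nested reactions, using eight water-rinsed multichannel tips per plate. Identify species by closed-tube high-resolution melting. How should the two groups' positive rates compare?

Both groups will probably come out largely positive, with the unexposed donors approaching the patients' rate, although their true rate should be zero.

The cause is the transfer between rounds. Eight tips per plate means that each tip travels along a whole row, entering a donor well straight after a patient well. Could a water rinse be enough? After 45 cycles, a positive reaction holds roughly 10¹⁰ to 10¹¹ amplicons per microlitre, and the ten-fold dilution still leaves a billion or more. Even if rinsing removed all but a millionth, around a thousand copies would go forward, and a nested reaction can detect a handful.

Closed-tube melting prevents contamination at the readout, but this carryover has already happened. The transferred product is real Plasmodium sequence, so it will melt convincingly, usually as the species in a preceding patient well. It may also make single infections look mixed. Duplicates handled in the same way can agree and both be wrong. Water controls reached by used tips should turn positive, whereas any dispensed first may stay clean and give false reassurance.

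Use a fresh filter tip for every well at both dilution and transfer, prepare the nested mix away from amplified product, and scatter water controls among the samples. Repeat any plates already run, starting from the original extracts. With those changes, nearly all slide-positive patients should be positive and the donors negative.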